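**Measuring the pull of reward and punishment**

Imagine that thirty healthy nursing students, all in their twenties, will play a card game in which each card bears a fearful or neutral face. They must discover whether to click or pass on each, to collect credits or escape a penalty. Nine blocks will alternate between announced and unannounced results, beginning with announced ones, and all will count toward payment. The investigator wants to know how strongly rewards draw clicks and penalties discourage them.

Split the trials by whether results were announced before scoring anything. Within each set, calculate Pavlovian bias from accuracy as (click-to-collect − click-to-escape) + (pass-to-escape − pass-to-collect).

Healthy young adults in such face tasks score some 40% higher without feedback, and the rise does not detectably differ between emotional and neutral faces. Overall accuracy gives no warning, since it improves slightly. Plot all four conditions, because clicking falls mainly for penalty cards.

Early learning might contribute, so drop block 1 and compare blocks 4, 6 and 8 with their neighbors' means, in percent and log odds. Present one estimate per block type.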